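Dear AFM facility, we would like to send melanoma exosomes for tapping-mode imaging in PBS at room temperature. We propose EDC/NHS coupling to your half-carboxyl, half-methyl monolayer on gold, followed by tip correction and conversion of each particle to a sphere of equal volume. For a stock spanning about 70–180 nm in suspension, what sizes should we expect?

That conversion assumes that soft particles merely change shape on landing. Strong attachment can also break them or favor a subset, leaving an unrepresentative sample.

Expect sparse, flattened exosomes and sizes well below your stock's. Hydrophobic contact and direct amide bonds probably cause the flattening. Although the evidence is thin, this surface gives diameters roughly half those on poly-L-lysine/glutaraldehyde mica, possibly through rupture or selective capture. Calculation cannot restore missing membrane or missing particles.

We recommend the mica, which captures more exosomes and keeps them taller despite its polycation. We would apply 0.01% poly-L-lysine, 0.2% glutaraldehyde and your sample for 30 minutes each, with a PBS rinse after each. Please send the exosomes in amine-free buffer, and reserve some for electron microscopy so that we can check the size range.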